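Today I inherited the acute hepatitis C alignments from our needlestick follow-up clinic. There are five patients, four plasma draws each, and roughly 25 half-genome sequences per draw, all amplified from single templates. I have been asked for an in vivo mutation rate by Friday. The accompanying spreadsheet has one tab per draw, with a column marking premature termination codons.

I could just add up that column, but that assumes every stop kills its genome immediately. Intact neighbours in a cell can probably keep a defective genome going, so one mutation might turn up on several tabs. Even tidying each tab separately would miss that.

Could matches be coincidence? With 100 genomes per patient, about 500 routes to a stop and a rate near 0.00003, I expect 500 × 4,950 × (0.00001)², or 0.00025 matching pairs. I can treat matches as relatives.

That reasoning fails at editing hotspots, so first I'll check tryptophan codons for excess APOBEC3-type guanine-to-adenine changes. If there is editing, its target sites get a separate rate, with repeats merged only where ancestry is supported.

Then I'll join each patient's tabs and score one event per founder lineage, position and substitution. My rate is three times the event total, divided by the possible stop-creating substitutions summed across every genome, duplicates included.

Friday's summary needs an exact Poisson interval, the repeats and the every-copy figure. I'll mention that inherited singletons and reverse transcription errors probably leave my estimate somewhat high.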